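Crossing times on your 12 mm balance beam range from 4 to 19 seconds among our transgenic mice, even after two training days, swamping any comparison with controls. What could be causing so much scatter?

Most likely the slow mice are stopping along the way. Film a few runs and score moving time, pauses and hindfoot slips separately.

If moving times are similar, the problem is motivation. Use a bright start and a dark goal box with home bedding, then train until each mouse makes three uninterrupted crossings, allowing up to five days for both groups.

If the same mice are always slow and slip more, severity probably varies, so check against sex, age, weight and transgene expression. If times instead follow session or trial order, use one handler, test at a fixed hour and allow ten minutes between trials.

Analyze each mouse's median of three runs on a log scale. Should times stay noisy, compare slips per crossing instead.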